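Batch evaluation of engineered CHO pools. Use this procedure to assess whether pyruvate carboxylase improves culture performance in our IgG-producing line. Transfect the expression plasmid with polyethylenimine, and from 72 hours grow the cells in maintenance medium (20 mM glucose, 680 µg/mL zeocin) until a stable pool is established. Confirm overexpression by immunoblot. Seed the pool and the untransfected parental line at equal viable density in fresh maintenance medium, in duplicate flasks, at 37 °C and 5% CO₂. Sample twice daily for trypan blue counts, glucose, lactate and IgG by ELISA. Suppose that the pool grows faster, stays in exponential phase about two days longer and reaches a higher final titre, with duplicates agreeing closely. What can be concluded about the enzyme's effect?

Your final titre depends on how many viable cells there are, how long they last and how much each secretes, so it helps to follow both cultures from seeding. Maintenance medium, as you define it, contains 680 µg/mL zeocin, and both go into it. The pool has been selected for a resistance protein that binds the drug. The untransfected parent lacks that protection, so zeocin enters and cleaves its DNA at the very concentration you used to eliminate untransfected cells.

That damage need not look like immediate death. Zeocin-treated cells can divide once or twice, then arrest and enlarge while still excluding trypan blue. The parent could therefore look like a viable culture that grows slowly and leaves exponential phase early. Fewer producing cells then put less IgG into the medium, and glucose and lactate profiles shift too. This is easily large enough to explain the whole result, and duplicates would agree because both receive the same drug. The exception would be a parent that already carries zeocin resistance from its IgG construct, but then your selection would not have worked as intended.

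Plasmid carriage and resistance expression could also affect the pool, and selection may enrich fitter cells. Those effects are probably much smaller, and a burden would usually slow growth, but they will matter once the drug imbalance is removed.

You cannot conclude anything about the benefit of pyruvate carboxylase from this comparison. The immunoblot establishes overexpression, while the apparent advantage most likely reflects zeocin poisoning the control. Make an empty-vector pool by the same selection, passage both pools without zeocin, and run them in zeocin-free medium alongside parental cells never exposed to it. Confirm that overexpression persists, and compare growth, lactate produced per glucose consumed and IgG per viable cell per day. An advantage over the empty-vector pool would then support an effect of the enzyme.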